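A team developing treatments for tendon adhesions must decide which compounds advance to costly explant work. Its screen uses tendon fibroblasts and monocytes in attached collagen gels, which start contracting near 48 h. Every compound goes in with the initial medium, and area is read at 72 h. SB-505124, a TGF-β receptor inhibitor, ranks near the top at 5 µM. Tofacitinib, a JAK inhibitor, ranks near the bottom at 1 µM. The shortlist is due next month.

Question 1. Does this ranking justify dropping tofacitinib?

No. It ranks compounds under a single schedule. In such gels, tofacitinib can appear inactive when added at the outset yet prevent most contraction when added at 24 h. SB-505124 favors the opposite schedule, so moving every compound to 24 h would also mislead.

Question 2. What should the shortlist be based on?

Retest each compound in separate 0 h and 24 h arms, with matched vehicle and triplicates per donor. Leave the later arm drug-free until dosing, check that controls are still uncontracted, and add drug without exchanging the medium. At 72 h, compute 100 × (uncontracted area − final area) / uncontracted area and compare paired donor means. Judge tofacitinib primarily on the later arm, and confirm phospho-STAT3 suppression before rejecting it.

Question 3. Can the winning schedule go straight into explants?

It should be tested again. The timing evidence is narrow, and another system may run faster or slower. Follow untreated explants first, then spread additions across the interval before they respond.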